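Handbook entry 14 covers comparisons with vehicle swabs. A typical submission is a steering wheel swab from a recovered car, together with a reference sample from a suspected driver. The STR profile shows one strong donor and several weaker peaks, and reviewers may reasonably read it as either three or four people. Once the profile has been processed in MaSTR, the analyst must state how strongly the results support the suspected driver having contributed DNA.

1. Report the Overall LR and name it in the template, after checking your version's definitions. Although labelled "sub-sub-source", it addresses contribution in any position. For N unrelated unknowns, multiply the locus LRs within each position, then average the N products.
2. Do not substitute the Simple ("sub-source") LR. It does not hold position constant across loci and runs higher. With one contributor too many, expect it to exceed 1 for non-contributors, whose Overall LRs generally remain below or near 1.
3. Record both LRs for donors and non-donors in known mixtures at the true count and one either side. Existing evidence is narrow and omits relatives, so inflation must be measured here.
4. Check calibration with many simulated non-contributors per model. No more than about 1/x should reach x.
5. Run the swab at every plausible count and disclose changed conclusions. Undercounting can exclude real minors even while the major remains stable.
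6. Repeat runs, expecting roughly tenfold agreement. Reamplify trace samples where possible, because dropout can shift results much further.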